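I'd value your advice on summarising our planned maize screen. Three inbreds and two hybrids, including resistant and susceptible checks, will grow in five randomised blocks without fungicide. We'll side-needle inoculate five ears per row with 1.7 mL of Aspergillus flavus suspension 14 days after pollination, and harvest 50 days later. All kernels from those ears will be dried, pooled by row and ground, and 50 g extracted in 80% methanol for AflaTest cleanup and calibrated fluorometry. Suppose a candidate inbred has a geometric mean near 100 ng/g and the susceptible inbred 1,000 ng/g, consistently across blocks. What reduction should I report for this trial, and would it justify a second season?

The ratio of geometric means is 100/1,000, or 0.1, so the candidate has a tenth of the susceptible inbred's aflatoxin. Comparing inbred with inbred is the right choice, and consistency across five randomised blocks makes a lucky patch of field an unlikely explanation.

I do wonder about toxin arising away from the needle wound, through natural infection at the tip or suspension running to the base. Could that create a tenfold gap? Both lines get the same dose by the same method in the same blocks, and pooling five ears softens the influence of an odd one. A similar background added to both would actually narrow the ratio. If the susceptible line consistently suffers more infection elsewhere on the ear, that is part of the susceptibility you want to screen against. You are measuring toxin in all the harvested grain, so its position on the ear doesn't change the comparison.

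I'd analyse log concentrations with genotype and block in the model, treating each row as the experimental unit, then back-transform the difference and its confidence interval. Show the resistant check alongside for context.

Report about 90% less aflatoxin than the susceptible inbred under side-needle inoculation in this trial, at 100 versus 1,000 ng/g. Yes, a difference that large and consistent justifies a second season, which will tell you how well it holds in different weather.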